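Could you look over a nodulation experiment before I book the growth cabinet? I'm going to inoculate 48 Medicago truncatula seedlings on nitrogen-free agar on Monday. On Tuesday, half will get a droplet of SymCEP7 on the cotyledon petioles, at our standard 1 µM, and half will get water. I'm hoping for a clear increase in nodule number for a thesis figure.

Change the dose first. One micromolar suits roots, ideally pretreated for about two days, but on petioles it will cost you nodules. Shoots respond positively between 10 pM and 10 nM, and the benefit is already undetectable at 100 nM.

Also bring the first application forward to Monday. The timing evidence is sparse, but you should expect no boost from a Tuesday start.

Dilute your solution a hundredfold in sterile water and apply 10 µl just before adding the rhizobia. Restore that volume daily for five days, handle the controls identically, and count two weeks after inoculation.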